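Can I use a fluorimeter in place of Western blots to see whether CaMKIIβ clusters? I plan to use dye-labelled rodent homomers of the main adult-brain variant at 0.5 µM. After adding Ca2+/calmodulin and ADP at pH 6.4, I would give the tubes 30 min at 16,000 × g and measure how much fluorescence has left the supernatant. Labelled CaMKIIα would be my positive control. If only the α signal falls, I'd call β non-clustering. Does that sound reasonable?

Changing the detector won't help, because the centrifuge decides what leaves the supernatant. For unlabelled β under your conditions, induction sends very little extra protein down at 16,000 × g, but a clear amount at 100,000 × g. You could get exactly the outcome you describe and draw the wrong conclusion. A drop with α proves only that the spin collects α.

A dye might alter the behaviour, so start with the harder spin and check one unlabelled set by immunoblot.

Pre-clear your stock (100,000 × g, 45 min, 4 °C) and induce for 5 min at room temperature. Make non-induced samples with 50 mM EGTA and no calcium, calmodulin or ADP, at both pH 7.4 and pH 6.4. Save an unspun aliquot of each sample, since buffer can affect fluorescence. Spin the rest at 100,000 × g for 30 min at 4 °C.

For each tube, calculate the fraction removed as 1 − (supernatant signal/unspun signal), after subtracting blanks. Make your call on β by comparing induced and control values from the 100,000 × g run.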